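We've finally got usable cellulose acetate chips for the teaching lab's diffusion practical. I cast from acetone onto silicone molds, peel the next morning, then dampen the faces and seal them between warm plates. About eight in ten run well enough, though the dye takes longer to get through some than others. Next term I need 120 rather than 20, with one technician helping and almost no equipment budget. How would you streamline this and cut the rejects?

I'd keep your process, cast in batches and standardise the sealing. Uneven dampening and pressure are the likeliest causes of both rejects and slow chips, because they partly close the channels. First, cut across a few good, slow and failed chips and inspect them under a microscope. Squashed channels need less liquid, heat or pressure, while gaps at the bond suggest warped films or dry patches. If the slow ones look normal, suspect trapped air or inconsistent loading.

Make enough silicone molds for 25 chips per casting, copying your original master or a resin cast of a good mold. Six runs then give 150, enough at your present yield, and a seventh provides spares. Use one tightly capped stock solution, let bubbles rise out, and dispense a fixed volume with a glass syringe. Dry on a level surface in the fume hood, loosely covered to limit skinning and curl, and store the films flat under a weight.

For sealing, dampen only the lid, using a pad loaded with a measured volume and a fixed contact time. Tape a corner guide and shims slightly thinner than the stack onto the plates, use the same weight each time, and cool under load. Try three pressing times around your current one, with five chips each, then adopt the shortest that seals. One of you can peel and trim while the other bonds, away from open acetone.

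Test every chip with water, timing the flow at a fixed head, and group similar ones together. For the practical, prefill them and keep reservoir levels equal, since even a small difference drives flow that swamps diffusion. Having students measure spreading against time also makes chip differences matter less than timing arrival does.

Make the first batch early and retest it after a month's storage. If sealing remains the bottleneck, try clear packing tape as the lid, checking that it holds for a whole session.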